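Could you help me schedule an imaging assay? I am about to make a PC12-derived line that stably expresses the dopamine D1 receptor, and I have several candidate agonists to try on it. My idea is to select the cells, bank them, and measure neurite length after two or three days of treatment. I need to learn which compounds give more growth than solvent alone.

Your plan needs to start at transduction. This host secretes dopamine, so once it carries D1 it appears to stimulate itself. Even stable lines sprout in plain medium, leaving little room to see an agonist work.

1. Keep the receptor blocked with 10 µM haloperidol during transduction, selection, passaging and plating.
2. Rinse thoroughly the day after plating, since leftover antagonist makes agonists look weaker.
3. Switch to 10 µM reserpine, which empties dopamine stores while leaving D1 available. Keep it in solvent and compound wells until imaging, or spontaneous growth will resume.
4. Add your candidates, with 10 µM SKF81297 as a positive control, and image after 48–72 hours.
5. Subtract neurite length per cell in reserpine plus solvent from that in reserpine plus compound.

The concentrations rest on a single engineered line, so run a pilot first. Adjust the washes and any reserpine pretreatment until the cells look healthy, solvent wells have few neurites and SKF81297 gives strong growth.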